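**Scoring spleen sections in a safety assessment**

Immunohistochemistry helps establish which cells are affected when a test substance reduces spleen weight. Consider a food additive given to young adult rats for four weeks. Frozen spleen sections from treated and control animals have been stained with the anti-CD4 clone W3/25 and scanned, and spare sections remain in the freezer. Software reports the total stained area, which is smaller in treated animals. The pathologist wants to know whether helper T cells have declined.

Total CD4 area cannot settle this question. In the rat, CD4 is present on most marginal zone B cells, and close to half carry about as much as a helper T cell. The zone is also broad, so its B cells can contribute substantially to the signal. A thinner marginal zone may therefore resemble T-cell loss. Scoring schemes developed in mice overlook this because the corresponding mouse cells are negative.

First, outline the anatomical compartments and interpret each separately. Staining in the periarteriolar sheath comes mainly from T cells. In the marginal zone it comes mainly from the B cells themselves, and in the red pulp from macrophages and monocytes. Follicles should be largely blank.

Second, confirm these assignments on the spare sections. Pair CD4 with IgM or HIS57 to identify marginal zone B cells, and with CD3 or a T-cell receptor antibody to identify T cells. Score a CD4-positive cell as a T cell only when it also bears the T-cell marker.

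Third, measure the area of each compartment and the density of confirmed CD4 T cells within it, using identical settings for both groups. Multiply area by density and sum across compartments to estimate T cells per section. Measure the marginal zone from its B-cell stain, so that its size does not depend on CD4 intensity.

Finally, compare animals using similarly sampled sections. Fewer cells bearing both CD3 and CD4 support a helper T-cell decline. Preserved T cells with a narrowed HIS57-bright band point to marginal zone B cells.

This expression pattern is documented in young adults of only two inbred strains, and its function is unknown. For another strain or age, verify it in control tissue with double staining and a second CD4 clone.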